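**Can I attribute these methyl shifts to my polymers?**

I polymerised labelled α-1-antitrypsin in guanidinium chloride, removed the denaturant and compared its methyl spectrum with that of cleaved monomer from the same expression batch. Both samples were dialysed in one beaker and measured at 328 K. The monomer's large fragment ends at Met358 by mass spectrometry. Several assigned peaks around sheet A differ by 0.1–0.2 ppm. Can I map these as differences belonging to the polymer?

**Best answer**

Methyl peaks move when their local environment changes, in either the polymer or the reference. A reference cut by Glu-C at P5–P4 produces misleading shifts near the base of sheet A because its inserted strand lacks four residues. That calls for a replacement cut with chymotrypsin at P1–P1′. Your fragment ends at Met358, which is P1, so its strand is already complete. Go ahead and map Δδ = √[ΔδH² + (ΔδC/4)²]. The shifts describe your denaturant-induced polymers, although they cannot alone identify the linkage.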